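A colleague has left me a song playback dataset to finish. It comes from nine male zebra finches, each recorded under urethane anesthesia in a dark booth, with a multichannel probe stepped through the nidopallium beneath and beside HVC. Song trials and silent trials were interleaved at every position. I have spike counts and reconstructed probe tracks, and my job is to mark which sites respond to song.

Activity beside HVC would give me pause in freely moving finches, where song provokes hopping and movement activates neighboring tissue. There I would admit only birds measured to be still. These birds were anesthetized, so playback could not set them hopping, and the ordinary comparison stands. I'll keep all nine, subtract silent firing rates from song rates at each site, and test the differences with correction for multiple sites. Then I'll place responsive sites along the tracks, summarize by bird, and report them as auditory responses under anesthesia.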